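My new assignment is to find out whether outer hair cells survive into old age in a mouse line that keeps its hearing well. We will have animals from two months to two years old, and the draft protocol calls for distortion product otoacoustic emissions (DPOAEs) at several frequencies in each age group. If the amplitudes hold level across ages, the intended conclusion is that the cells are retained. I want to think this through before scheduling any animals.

Level amplitudes would let me say that emissions were maintained, and nothing more. Old mice with good hearing and slow apical loss can produce almost youthful DPOAEs while lacking around half to three quarters of the outer hair cells at the nominal place. Nobody knows why. I shouldn't assume that size or location for our line, but a signal summed over a length of cochlea cannot certify the cells at one spot. The main change to the protocol is therefore to count them.

First, I'll collect and fix cochleae at 2, 10, 18 and 24 months, preferably from the ears I have just recorded. Collection is terminal, so each age needs its own animals, and I should allow a few days for the histology.

Next, I'll stain with anti-myosin VI at 5 μg/mL and phalloidin at 4 units/mL. I'll image at 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz. I must dissect the apex carefully, because good basal tissue is no substitute for it.

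At each site I'll make separate tallies of inner and outer hair cells along 100 μm. Percent survival is 100 × count / mean count at that site in 2-month-olds. Those must be from our own line, since starting numbers differ among strains.

Then I'll plot survival against amplitude change for each recorded frequency. A low count stands even beside a normal emission, although it won't tell me how well the remaining cells work.

Could later cohorts skip histology? To find out, I'd record about five young and five old mice at usual and lower levels and count their ears, bearing in mind that quieter tones are unproven for revealing loss. A joint decline would justify screening with occasional counts. A decline in counts alone would mean continuing histology, and no decline in either would leave sensitivity untested.

I'll keep every fixed cochlea and claim survival only where I have counted.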